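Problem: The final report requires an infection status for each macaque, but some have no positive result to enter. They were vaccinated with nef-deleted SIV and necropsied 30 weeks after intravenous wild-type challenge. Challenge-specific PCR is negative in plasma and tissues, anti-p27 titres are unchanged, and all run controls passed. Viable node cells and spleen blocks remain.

Action: Check for Nef before entering "protected", because contained infection can leave both PCR and titres unremarkable. Measure background-subtracted node T cell responses to Nef peptides unique to the challenge virus, and score spleen blind for wild-type Nef. Both require an unrepaired vaccine deletion. Their error rates are unknown, so include unchallenged vaccinees. If either is reproducibly positive, record probable controlled or cleared infection, apart from viraemic and fully negative animals. If both are validly negative, record no evidence of infection, which falls short of proving sterilising immunity.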